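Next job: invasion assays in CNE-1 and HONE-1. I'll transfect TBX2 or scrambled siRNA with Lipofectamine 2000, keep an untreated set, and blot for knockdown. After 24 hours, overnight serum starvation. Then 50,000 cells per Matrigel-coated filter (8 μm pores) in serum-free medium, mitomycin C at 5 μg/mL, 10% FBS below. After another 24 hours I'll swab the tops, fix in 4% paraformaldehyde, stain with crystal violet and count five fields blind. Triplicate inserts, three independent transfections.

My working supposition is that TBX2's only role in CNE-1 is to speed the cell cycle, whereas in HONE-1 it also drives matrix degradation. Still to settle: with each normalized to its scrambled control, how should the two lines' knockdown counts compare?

Crystal violet counts report how many cells are attached beneath the filter at 24 hours. That number depends on how many viable cells were loaded, how readily they cross, and whether they divide or die during the assay.

The first risk is that slower division could masquerade as reduced invasion. With a doubling time of roughly a day, unchecked growth could produce a sizeable difference. Here, however, seeding 50,000 cells from each condition removes any growth difference accumulated after transfection, and mitomycin C at 5 μg/mL, following serum starvation, should largely stop division in both arms. Even a 30% drop in the ratio would require control cells to multiply about 1.4-fold more than knockdown cells, which is unlikely under that block.

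The second risk is unequal mitomycin toxicity, since altered cycling can change sensitivity to DNA damage. This would have to remove a substantial share of one arm within 24 hours to mimic an invasion defect. Both arms have been starved and receive the same exposure, so a modest effect is more likely. Viable counts in parallel drug-treated wells would check both survival and arrest.

The third risk is that cells can squeeze through thin Matrigel with little proteolysis, hiding a degradation defect. A continuous coating should retain some dependence on degradation, so this is more likely to limit the size of the decrease than to abolish it.

Under the supposition, and with good knockdown in both lines, CNE-1 should give a normalized count near 1, while HONE-1 should fall clearly below 1, by an amount that cannot be predicted from these facts. If TBX2 had no role beyond the cell cycle in either line, both would be near 1. A substantial CNE-1 decrease with equal viability would count against the supposition. Assigning the HONE-1 decrease specifically to degradation would also require showing that migration through uncoated filters is relatively spared.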